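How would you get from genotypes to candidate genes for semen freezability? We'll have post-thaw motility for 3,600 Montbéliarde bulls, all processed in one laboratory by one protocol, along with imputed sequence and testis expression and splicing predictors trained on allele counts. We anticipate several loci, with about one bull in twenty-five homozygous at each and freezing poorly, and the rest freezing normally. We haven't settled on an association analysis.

Differences in freezing technique often swamp this trait, but a single laboratory and protocol should keep them small.

The choice turns on having a predictor that rises evenly and an outcome that changes only at one extreme. Linear regression between such quantities is inefficient, since most variation in the predictor has no consequence.

For you, most genetic variation at each locus separates carriers from noncarriers, and both freeze well. An additive scan would hold on to about a third of the chi-square signal, so real loci could go unnoticed. Regressing motility directly on predicted expression is still additive.

Use the summary method, S-PrediXcan, and hand it recessive z-scores, with the same recessive results going to coloc. Your allele-count predictors can stay, although gene P values become approximate.

With a genomic relationship matrix, scan additively and then for each homozygote against the rest, provided that homozygote exceeds 0.5% of bulls. Save the more significant recessive test per variant, reversing the sign for reference homozygotes. Use these results, unfiltered by P value, at loci where they beat the additive scan, and test both splicing and expression. Check for background inflation, run coloc.abf within about 5 Mb of peaks with P < 5×10⁻⁸, and shortlist Bonferroni-significant genes with PP.H4 above 0.8.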